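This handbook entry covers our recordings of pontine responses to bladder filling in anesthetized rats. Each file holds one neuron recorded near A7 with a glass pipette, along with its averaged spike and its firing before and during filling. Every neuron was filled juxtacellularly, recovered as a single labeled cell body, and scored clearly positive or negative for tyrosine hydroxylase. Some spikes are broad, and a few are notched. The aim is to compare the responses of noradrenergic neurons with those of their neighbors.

1. Check what identifies each cell, because this decides whether spike shape matters. When identity must be inferred from waveforms, width and notches mislead, since ordinary spikes can be broad and noradrenergic ones can be smooth. In that case, we divide onset-to-trough time by onset-to-zero-crossing time and treat values above about 1.7 as candidates. Here, each recorded neuron was itself labeled and stained, so that screen is unnecessary.

2. Match each file to its recovered cell body, and confirm the location, so that the staining result is attached to the right recording.

3. Group the cells by staining, as usual. Count tyrosine hydroxylase-positive A7 neurons as noradrenergic and negative neurons as other cells. Keep these assignments whatever the spikes look like, because staining the recorded cell is more direct evidence.

4. Subtract each neuron's baseline firing rate from its rate during filling, because cells start from different levels of activity.

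5. Compare these changes between groups, accounting for which rat supplied each cell, since neurons from one animal are not independent.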